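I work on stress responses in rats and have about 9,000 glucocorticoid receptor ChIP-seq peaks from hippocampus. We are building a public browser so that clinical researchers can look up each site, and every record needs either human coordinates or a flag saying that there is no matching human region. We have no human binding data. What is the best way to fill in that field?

Cross-species coordinates come from pipelines that find anchor matches, extend them, and filter the results. Each pipeline makes different choices, so two can cover the same proportion of your peaks while omitting different ones. Flags based on liftOver alone would therefore steer users away from many alignable sites.

Give each record two lookups, after reconciling assembly versions. First, use the rat-to-human chains with liftOver at minMatch 0.1. Second, use Ensembl EPO for mammals, which is built independently of those chains, and require at least one rat base opposite an actual human base. Publish coordinates when either lookup succeeds, and name the source. Reserve the flag for records where both come back empty, and word it "not alignable by either method."

This might remove about half of the flags, but that is a loose expectation for rat, so tally what each source contributes. Before release, review conflicting coordinates and check surrounding gene order for a sample of single-source records, as some may be spurious. Without human binding data, avoid labeling any site as conserved binding.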